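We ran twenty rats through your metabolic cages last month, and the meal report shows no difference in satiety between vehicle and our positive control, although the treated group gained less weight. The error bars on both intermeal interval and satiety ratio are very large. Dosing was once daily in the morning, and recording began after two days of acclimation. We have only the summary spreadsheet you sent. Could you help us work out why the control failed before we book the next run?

My best bet is that the drug's effect was diluted in the summary. A short-acting compound given in the morning can wear off before rats start their main feeding at night. Pooling long daytime pauses with short night ones also inflates the error bars, as does the satiety ratio, which divides by tiny meals and ignores food still in the gut. The lower weight gain suggests the compound was active.

Send us the compound, dose and dosing times, and we'll check for raw records to reanalyse by hours after dosing and light phase, with spillage removed. In place of the ratio, we'd regress each interval on gut fullness, estimated from the preceding meals and an emptying model, and compare groups at matched fullness. An early intake drop would support mistiming, while drifting vehicle intake would suggest insufficient acclimation.

Next time, allow five to seven days of acclimation with sham dosing, and dose just before lights out. Make intake and meal size the main outcomes, since many anorectics barely change intervals.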